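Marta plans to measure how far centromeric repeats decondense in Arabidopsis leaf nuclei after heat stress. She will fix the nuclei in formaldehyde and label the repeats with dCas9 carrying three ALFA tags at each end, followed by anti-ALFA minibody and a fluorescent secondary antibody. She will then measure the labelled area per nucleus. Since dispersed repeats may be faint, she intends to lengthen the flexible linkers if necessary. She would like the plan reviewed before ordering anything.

The usual approach is to stop at a few tags and rely on linkers for antibody access, but this passes up the largest gain. At fixed Arabidopsis centromeres, minibody signal relative to tracrRNA grows nearly in proportion from three to twelve tags. GGGGS linkers make no measurable difference to six N-terminal tags. Marta should revise her plan as follows.

1. Prepare dCas9 with six tags at each terminus (6+6), which gives about twice the relative signal of her 3+3. Splitting the tags contributes a modest 15% or so, probably by easing crowding. Retain the GGGGS linkers, since how 6+6 performs without them is unknown.
2. Skip twelve tags per terminus. Centromeres look weaker and background higher, although that is a visual impression with no confirmed cause.
3. Check both proteins on a gel and assemble equimolar ribonucleoproteins with Atto550 tracrRNA. Include a no-guide control.
4. Wash slides in 0.2% Triton X-100 in Tris-HCl (pH 9.0) for 30 minutes at 37°C. Apply the ribonucleoprotein as in standard CRISPR-FISH, post-fix, and block with 4% BSA. The pre-wash and block may or may not be essential.
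5. Apply minibody at 1:500 and then anti-rabbit Alexa 488 at 1:100, each for one hour at 37°C. This pairing converts the added tags into signal.
6. Image both constructs on unstressed nuclei at identical exposures. Record green, red and background separately, because a loss of red can raise the ratio without making anything brighter.

If the ratio improves mainly through falling red, she should re-purify or stay with 3+3. If green roughly doubles while red and background hold, she should use 6+6 for both heated and control plants.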